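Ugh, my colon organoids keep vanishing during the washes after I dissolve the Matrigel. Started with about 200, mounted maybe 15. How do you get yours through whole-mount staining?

They're most likely sticking to plastic. Coat every tip and tube with 1% BSA in PBS, use cut or wide-bore tips, and wash in PBS with 0.2% BSA and 0.1% Triton after fixation.

The other likely loss is aspiration. Let them settle for 10 minutes or spin at 70 to 100 g for 3 to 5 minutes, then pipette off by hand, leaving 50 to 100 µL. Leftover Matrigel hinders pelleting, so allow 30 to 60 minutes in ice-cold recovery solution.

Save your washes and check under a dissecting scope. Organoids there mean aspiration, organoids on the walls mean sticking, and fragments mean rough pipetting.

If losses continue, grow them in thin Matrigel on chambered coverglass and stain in place, fixing in room-temperature 2% PFA to limit gel collapse.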